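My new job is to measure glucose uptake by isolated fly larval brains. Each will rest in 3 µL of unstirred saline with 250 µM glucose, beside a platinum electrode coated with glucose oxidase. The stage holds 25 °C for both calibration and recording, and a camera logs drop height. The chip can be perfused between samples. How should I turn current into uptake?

Enzyme electrodes are sensitive to temperature, but the stage takes care of that. What bothers me is having an indirect measurement in a tiny volume with no outlet. When a reporter molecule is made faster than it is cleared, its level stops following whatever it is meant to report.

My reporter is hydrogen peroxide, which is what the platinum actually detects. If it piles up, a flow calibration will show too much glucose remaining, and the brains will seem sluggish. That happens in some spheroid setups and hardly at all in others, so for brains it is only a suspicion.

I'll let a check choose the method. Every drop gets an enzyme-free, hydrogel-coated electrode, and some get no brain. With little enzyme-free current, and blanks that read true after allowing for evaporation, I can calibrate directly.

With substantial peroxide, I'll model it alongside glucose. That means measuring its clearance constant, kP, in a still peroxide-only drop, recording brains for hours, and multiplying background-subtracted current by V/V0, the fraction of volume remaining. I'll fit two exponentials, identify peroxide's by kP, and subtract the enzyme's rate constant from the other. The model ignores peroxide removal by cells, so I'll confirm the rates by assaying harvested drops.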